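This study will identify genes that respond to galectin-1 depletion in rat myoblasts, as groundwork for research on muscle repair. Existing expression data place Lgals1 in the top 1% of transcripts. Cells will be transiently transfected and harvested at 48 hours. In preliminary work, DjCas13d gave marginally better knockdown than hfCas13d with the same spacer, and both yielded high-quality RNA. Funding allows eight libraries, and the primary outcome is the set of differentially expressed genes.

Selecting DjCas13d on those preliminary results could lead us to attribute hundreds of artifactual changes to galectin-1. Target recognition activates Cas13d against bystander RNAs, and abundant targets activate more of it. DjCas13d can do this without visible rRNA damage. Non-targeting controls do not reproduce the effect, and replication only measures it more precisely.

1. We will choose the enzyme by target abundance. Transcripts in the top 5% are treated as risky, although no safe cutoff is known. Lgals1 qualifies, so we will use hfCas13d, which typically achieves comparable depletion with far fewer changes. A deficit of a few points in knockdown will not reverse this decision.

2. If depletion is inadequate, we will test other guides. We will not substitute low-dose DjCas13d, which can distort expression even at modest knockdown.

3. Before sequencing, we will co-express an untargeted fluorescent reporter. For each enzyme, at 24 to 48 hours, we will calculate the ratio of signal with the targeting guide to signal with the non-targeting guide. A ratio reproducibly below one, or extra bands beneath 28S rRNA, will be taken as a warning of collateral cleavage. A normal ratio will not count as proof of specificity.

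4. All eight libraries will go to hfCas13d, with four targeting and four non-targeting replicates. Differential expression will be called at a 5% false discovery rate.

5. Reporter and Cas13d sequences will be included in the alignment reference, and any fall in their transcripts in targeted samples will be reported alongside the results.

6. Key hits will be confirmed with siRNA, because hfCas13d can retain some collateral activity against extremely abundant targets.

The preference for hfCas13d rests on limited evidence, and findings vary among laboratories. Anyone following this plan should use step 3 to check it in their own cells, and retest it before moving to viral delivery or muscle tissue.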